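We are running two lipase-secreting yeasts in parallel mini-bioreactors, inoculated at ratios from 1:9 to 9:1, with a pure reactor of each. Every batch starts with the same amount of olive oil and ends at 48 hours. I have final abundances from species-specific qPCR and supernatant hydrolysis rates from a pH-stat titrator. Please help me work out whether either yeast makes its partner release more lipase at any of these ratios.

A culture's secreted activity can stay almost flat across a wide range of densities. An outnumbered yeast may therefore deliver its usual lipase, and a per-cell prediction would mistake that for enhancement.

Run each yeast by itself to final abundances spanning everything your reactors reached, keeping the oil and the 48 hours unchanged. Fit titration rate against abundance, comparing saturating and proportional curves. For each ratio, evaluate both yeasts' curves at their final qPCR values and total them. Only an excess beyond that total's uncertainty suggests enhancement. Show the straight sum of the pure reactors as a reference throughout.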